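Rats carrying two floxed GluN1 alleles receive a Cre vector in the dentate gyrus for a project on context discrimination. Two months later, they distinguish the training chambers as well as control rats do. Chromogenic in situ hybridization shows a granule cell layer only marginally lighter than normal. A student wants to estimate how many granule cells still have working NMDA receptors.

**Can the student conclude that nearly all do?**

No. Cre deletes cell by cell, and the remaining neurons may sustain both behavior and a nonlinear stain.

**How much loss could be hidden?**

Roughly half the cells could lack currents. Evidence for that size is limited, so these rats need measuring.

**How should they be measured?**

Record spontaneous currents in magnesium-free solution with glycine and GABA blockers. Among synaptically active cells from several rats, count the fraction whose slow events survive 20 µM NBQX but disappear in 50 µM D-AP5. Essentially all control cells should qualify.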